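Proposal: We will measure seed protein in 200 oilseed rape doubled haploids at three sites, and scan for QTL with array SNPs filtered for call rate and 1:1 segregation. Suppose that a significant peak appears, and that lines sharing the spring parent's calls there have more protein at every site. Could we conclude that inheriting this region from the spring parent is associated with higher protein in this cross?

Review: These markers operate among duplicated sequences, where one copy can supply a signal in another's absence. A tidy rape SNP can thus lie in a segment that one parent has lost, probably because the probe reads the homoeologue. That misleads anyone who takes the call as proof that both parents carry the locus.

Your claim, however, needs the calls only to identify which parent contributed the region. They do that whether the underlying difference is a substituted base or a replaced segment, so a concealed loss would leave the answer unchanged. Run the scan as proposed, and report the interval, the effect size and the spring parent as the favourable source.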